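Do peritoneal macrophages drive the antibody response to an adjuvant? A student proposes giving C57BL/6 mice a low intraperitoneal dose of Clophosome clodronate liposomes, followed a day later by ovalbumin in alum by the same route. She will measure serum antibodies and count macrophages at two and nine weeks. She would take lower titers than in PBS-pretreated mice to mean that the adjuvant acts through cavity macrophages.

**1. The usual first move is to confirm depletion in a peritoneal wash. What should she do beyond that?**

She should examine the liver and omentum, because a wash says nothing about losses elsewhere. A single 0.0625 mg dose of Liposoma liposomes empties the cavity of resident macrophages without obvious neutrophil influx, yet removes most Kupffer cells within 24 hours. Clophosome is a different preparation, and its reach could be greater or smaller. Before immunizing, she should give three or four mice her intended dose and the same number PBS. At 24 hours, she should count total and TIM4-positive macrophages in all three sites. This check matters most, as it determines whether she can call the treatment local at all.

**2. If macrophage numbers are normal at the later harvests, are the original populations back?**

Numbers cannot establish that. After depletion, the liver fills with TIM4-negative Kupffer cells, which seem to come from monocytes. She should include them in her Kupffer gate and report the TIM4-positive proportion alongside the total. At two weeks she should also look for a reduced TIM4-positive fraction in the omentum. By nine weeks, the marker will be unreliable there as a guide to origin. Alum inflames the cavity, and monocyte-derived omental cells gain TIM4 within roughly eight weeks of inflammation, so ancestry at that harvest requires fate mapping.

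**3. What would justify crediting cavity macrophages with the antibody response?**

She needs evidence independent of the depletion. Replacing the cells is a sensible attempt, with no guarantee of isolating one tissue's role. She can give 100,000–200,000 purified congenic cavity macrophages intraperitoneally eight days after liposomes, then immunize these mice alongside depleted and undepleted controls on the same schedule. She should check where the donors lodge, because they enter a depleted host's omentum within eight days. If her pilot shows losses outside the cavity, she should present any fall in titers as a consequence of broader macrophage depletion and schedule the transfer next.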